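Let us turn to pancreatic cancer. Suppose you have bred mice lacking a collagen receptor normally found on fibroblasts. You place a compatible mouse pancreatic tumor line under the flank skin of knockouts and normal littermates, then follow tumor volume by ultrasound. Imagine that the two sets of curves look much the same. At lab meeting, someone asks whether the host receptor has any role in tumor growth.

You can answer only for the flank. Each site supplies different stroma, and either can hide a host effect. The evidence comes from limited breast cancer work, so test it here. Randomize each genotype to flank or pancreas, matching sex, age, cell preparation and dose. Fit log volume to genotype, site, time and their interactions, with mouse as a random effect. Test genotype by site directly, and give each site's genotype ratio with its confidence interval. Wherever you find nothing, put the name of that site in your conclusion.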